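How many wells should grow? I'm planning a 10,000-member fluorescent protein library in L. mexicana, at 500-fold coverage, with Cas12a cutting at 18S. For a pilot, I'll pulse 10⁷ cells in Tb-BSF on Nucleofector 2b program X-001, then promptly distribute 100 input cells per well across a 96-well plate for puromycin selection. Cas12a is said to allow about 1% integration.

Best answer. You're borrowing a rate by the name of its best-known ingredient. A headline figure reflects all the conditions behind it, and may not survive a change in the less famous ones.

That 1% would fill about 60 wells. Tb-BSF gives one transfectant per 1,400–2,000 cells, so expect five to seven, which could lead you to blame a perfectly good nuclease.

The rate of one per 70–100 requires both cutting and the Lonza Basic Parasite Nucleofector kit. Why the kit does about 20-fold better is not understood. Run your pilot in its reagent and cuvette, with 10⁸ cells and 10 µg each of donor and crRNA template in 120 µL. Calculate efficiency as −ln(fraction of empty wells) divided by your 100 cells per well. If that comes to 1%, five cuvettes will build the library.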